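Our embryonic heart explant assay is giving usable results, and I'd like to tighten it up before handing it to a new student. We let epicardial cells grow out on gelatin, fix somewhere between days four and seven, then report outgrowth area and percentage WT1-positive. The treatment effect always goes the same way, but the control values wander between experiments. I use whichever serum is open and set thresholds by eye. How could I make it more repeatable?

Fix on the same day every time. Outgrowth keeps expanding and WT1 tends to fall as cells differentiate, so that three-day window is probably your biggest source of drift. I'd choose day four, at 96 hours give or take two, provided your effect is clear by then.

Serum comes next. Compare two or three lots on littermate hearts, reserve enough of the best for the project and freeze single-use aliquots. Also standardise embryonic stage, the piece of ventricle plated and the coating (0.1% gelatin for 30 minutes at 37°C is typical). Leave plates undisturbed for the first 24 hours, then remove the hearts at a set time, such as 48 hours, since late attachment looks like poor growth.

Replace thresholding by eye with a Fiji or CellProfiler routine that segments nuclei on DAPI and measures nuclear WT1. Keep staining and exposure constant, and set the cutoff by rule, such as the 99th percentile of each run's secondary-only control. Subtract the explant's footprint from the area. Try this on your old images first to see how much wander was just scoring.

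Split each litter across treatments, treat litter as the replicate and report effects against littermate controls alongside raw values. Write a one-page protocol with example images and exclusion rules, then have the student run one litter alongside you, scored blind.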